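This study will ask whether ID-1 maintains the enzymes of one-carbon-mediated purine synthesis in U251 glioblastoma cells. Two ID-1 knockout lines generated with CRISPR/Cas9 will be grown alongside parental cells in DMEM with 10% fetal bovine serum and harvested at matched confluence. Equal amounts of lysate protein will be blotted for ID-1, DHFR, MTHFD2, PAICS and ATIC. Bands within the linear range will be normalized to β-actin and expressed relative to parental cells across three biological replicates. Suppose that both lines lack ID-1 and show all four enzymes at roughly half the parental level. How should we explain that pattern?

We start with two lines that lack ID-1 and four enzymes that fall together, so let's ask what else could draw that picture. Cas9 might have cut an unintended gene. To explain our result, though, that edit would have to occur in both lines and lower all four proteins by a similar amount. With different guides, that is a remote coincidence. A shared guide makes it more conceivable, but we would still need an efficiently cut off-target site that happens to control this pathway. Chance differences between clones face a similar difficulty in producing the same pattern twice.

Next we can consider growth state. Nucleotide synthesis enzymes tend to track proliferation, and ID-1 supports proliferation. Matching confluence and using the same medium removes much of the obvious artefact from crowding, although it doesn't equalize division rates. A twofold fall in all four proteins through slower growth alone would probably need a substantial slowdown, which we would notice in the doubling times. Even then, it would be a route by which ID-1 loss lowers the enzymes, so it affects how direct we say the link is.

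Could normalization create the change? Actin would have to roughly double as a share of total protein in both knockouts. That is unlikely, and with equal protein loaded and bands in the linear range, we would see it on the blot.

So we should explain the pattern as ID-1 helping to maintain DHFR, MTHFD2, PAICS and ATIC levels in U251 cells, with about half their normal abundance persisting without it. A shared upstream programme is the likeliest link, since ID-1 acts by binding other transcription factors and does not bind DNA itself. Re-expressing ID-1 would strengthen the attribution, and isotope tracing would be needed before we claimed that purine synthesis itself had fallen.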